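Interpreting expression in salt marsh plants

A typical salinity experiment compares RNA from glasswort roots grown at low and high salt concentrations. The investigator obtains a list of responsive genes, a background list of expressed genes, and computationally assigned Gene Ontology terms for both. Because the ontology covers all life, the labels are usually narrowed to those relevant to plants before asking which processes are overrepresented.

The conventional filter discards terms barred from plants together with their descendants. It cuts too deeply, because curators have described plant genes using terms nested under animal-defined processes. Extending the deletion to regulatory terms compounds the loss.

A sounder vocabulary begins with experimental annotations from the entire green plant clade and terms restricted to that clade. All ancestors are added, with their origins logged. Taxon constraints then identify cases for individual review. Genuine plant processes stay, apparent computational annotations with manual codes go, and the ancestors are derived again.

In both gene lists, each label outside the vocabulary is exchanged for its most specific allowed ancestor on every upward path. The original is archived and the substitutes remain tentative.

The analyst then justifies lost experimental annotations, traces remaining animal terms and searches the exclusions. Halotropism, for instance, matters in salty soil but may need adding by hand if it lacks annotations.

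This procedure serves poorly studied clades badly. Its support rests on worked examples, and any gain in accuracy must be checked with withheld experimental annotations.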